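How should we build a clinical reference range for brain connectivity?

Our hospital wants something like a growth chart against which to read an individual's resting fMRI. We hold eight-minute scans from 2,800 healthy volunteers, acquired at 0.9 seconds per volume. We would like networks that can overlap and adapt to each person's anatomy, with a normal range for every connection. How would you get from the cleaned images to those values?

Most people would start with about 25 familiar networks, reasoning that fewer connections should be easier to pin down. Yet a single time course often misses half or more of a broad network's variance. Lumping its different signals together probably generates false connections that vary by volunteer, and your chart would record them as normal variation.

With stochastic PROFUMO, asking for 100 to 150 modes leaves the big networks intact and adds overlapping subcomponents. Connectivity typically becomes sparser and much more alike across people.

1. Smooth to roughly 5 mm FWHM, evenly across cortex and subcortex, and leave out per-subject SVD reduction. Run all volunteers at 25, 100 and 150 modes.
2. See how many real modes you got, both overall and per person, excluding blanks and artefacts. This is essential, because classic PROFUMO can shrink to around 40 and the stochastic version is no guarantee. Subject-to-group map correlations under 0.1 suggest noise, while those over 0.99 suggest a copy of the prior.
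3. Pair maps one to one with the 25-mode set. Keep matched and extra modes, with all their connections.
4. Estimate Tikhonov partial correlations, starting at 0.01, take atanh(r), and correlate volunteers' upper triangles.
5. To look for lumping, weight the data by a coarse map, reduce to five components with subject then group PCA, and run temporal ICA on the concatenated series. Find each component's best-correlated mode. Expect the larger fit to win, partly because it has more candidates. If regressing out the other coarse time courses reverses that, the extras probably carry activity shared between networks.
6. Pick the size by cross-validated prediction of a trait your chart will not use.

Before calculating ranges, regress time courses from the data without the group prior, recompute connectivity, and test whether split halves identify individuals. Shrinkage's contribution is unsettled, and it could make your ranges too narrow. Don't assume the benefit extends past 150 modes, or to small samples, spatial ICA or hard parcellations.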